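Controls labelled inactive often retain some activity. TAPBPR helps immune proteins load peptides, and its TN6 mutant cannot bind their folded form. Yet overexpressed TN6 still restores these proteins to the surface of cells lacking a related helper, probably by assisting newly made copies. Failing one test does not guarantee failing another.

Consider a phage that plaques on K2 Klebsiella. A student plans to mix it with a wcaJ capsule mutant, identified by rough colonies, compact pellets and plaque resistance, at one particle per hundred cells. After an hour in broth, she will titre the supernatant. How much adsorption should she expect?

Her negative is defined by one set of tests and used in another, which may detect what the first missed. As TN6's binding defect covers only folded proteins, roughness covers only bulk capsule. Adsorption could therefore be well above zero, and be wrongly credited to another receptor.

Such mutants, ΔwcaJ included, can retain polysaccharide above 250 kDa and remove half or more of the phage within an hour, probably by means of it. Others that look identical bind under a tenth. Reports are mixed, so she must establish which kind she has. She should assay two or more different mutants at 10 and 60 minutes, beside wild type stopped before progeny phage emerge, and examine their polysaccharide on an alcian blue gel, before calling any binding capsule-independent.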